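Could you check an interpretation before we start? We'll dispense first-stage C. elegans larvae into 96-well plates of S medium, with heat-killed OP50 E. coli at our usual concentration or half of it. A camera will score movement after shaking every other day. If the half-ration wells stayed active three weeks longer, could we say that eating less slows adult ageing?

What catches my eye is that the animals must build their bodies on a reduced amount of processed food. Success on the usual amount shows that their minimum is met, but says nothing about the surplus, and below that minimum growth can simply stop. Microbiologists meet this when fecal bacteria show essentially no DNA synthesis in diluted fecal extract. They label well with broth added, so the extract is probably too poor.

Your equivalent is the heated OP50, which has probably lost nutrients essential to larvae. They may enter dauer, a long-lasting arrested stage that still moves when disturbed. The camera would record extra weeks of life, and you would claim slower ageing in animals that had never been adults.

So that result alone wouldn't support the claim. Although live bacteria can be diluted 30- to 40-fold before dauers appear, twofold can be enough after heat killing. The evidence is slight, and your threshold may differ. Use a proven ration until young adulthood, then wash and allocate the worms. To keep your present design, first show that nearly all larvae mature on half of that batch. Look for thin, dark, non-pumping animals, and confirm dauers by survival in 1 percent SDS.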